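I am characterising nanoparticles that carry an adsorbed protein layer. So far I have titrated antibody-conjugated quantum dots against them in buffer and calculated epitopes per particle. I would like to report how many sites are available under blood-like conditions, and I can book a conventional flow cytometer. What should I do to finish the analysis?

Repeat the titration in 50% target-depleted serum beside buffer, without washing, and compare plateaus after subtracting background. Limited evidence suggests only 5–20% of the fluorescence will remain, so your count could be severalfold to twentyfold too high.

Lone particles scatter too weakly, so raise their concentration until groups register above background, then keep acquisition conditions identical.

Run two additional sequences: serum, wash, label in buffer; and label, wash, read in serum. The first checks epitope retention and the second checks detection. When both match buffer and depletion is confirmed, report hindered binding.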